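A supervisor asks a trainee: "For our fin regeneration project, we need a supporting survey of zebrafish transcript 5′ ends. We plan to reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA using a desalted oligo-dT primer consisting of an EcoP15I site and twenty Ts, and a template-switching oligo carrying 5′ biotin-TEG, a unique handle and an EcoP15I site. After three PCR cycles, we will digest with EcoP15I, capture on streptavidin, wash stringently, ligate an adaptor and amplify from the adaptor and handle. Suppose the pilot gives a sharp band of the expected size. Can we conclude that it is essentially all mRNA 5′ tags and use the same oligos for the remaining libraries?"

The inference depends on which molecules could survive selection and give a band of that size. DNase treatment makes genomic DNA an unlikely major source, and intact poly(A) RNA limits ends created by degradation. The 5′ biotin-TEG discourages concatemers of the switching oligo. Fragments from the oligo-dT end lack both biotin and the unique handle, so stringent washing and selective amplification should remove them.

Those safeguards do not exclude unwanted molecules that contain the switching oligo itself. Reverse transcriptase can switch templates after stopping prematurely, and the oligo can invade at internal sequences complementary to its terminal Gs. Both routes produce biotinylated, handle-bearing products that do not mark a transcript's start.

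There is also a route that needs no transcript body. Excess oligo-dT primer can be joined to a copy of the switching oligo by the reverse transcriptase, giving a short product with biotin, the handle and both EcoP15I sites. With the sites facing each other as intended for real cDNA, it is a potential substrate for digestion. Three PCR cycles limit amplification bias but do not prevent this product from forming, and its abundance cannot be predicted from the protocol.

Size would distinguish these products only if their final lengths differed. EcoP15I cuts about 25 to 27 bases from its site regardless of the intervening sequence. Internal cDNA ends therefore give the same length as true 5′ ends. In the empty product, the switching junction, twenty A–T pairs and the opposing site span roughly that distance, so it too could give a band at or near the expected position. Sharpness mainly reflects the enzyme's fixed reach.

The band cannot establish purity, and there is a real risk of filling the remaining libraries with artefacts. Before committing to these oligos, the pilot should be sequenced shallowly to measure the fractions of primer-derived poly(A) tags, internal tags and tags at annotated transcript starts.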